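A cereal chemist would assume that two enzyme lots with the same labelled activity digest flour alike. Yet I read that changing the amylase lot can double the starch left undigested in wheat wholemeal, while kit controls hardly move. Possibly something in the flour hinders certain lots.

My note from this is that a label fixes only some of a product's properties, and a control may be blind to the rest.

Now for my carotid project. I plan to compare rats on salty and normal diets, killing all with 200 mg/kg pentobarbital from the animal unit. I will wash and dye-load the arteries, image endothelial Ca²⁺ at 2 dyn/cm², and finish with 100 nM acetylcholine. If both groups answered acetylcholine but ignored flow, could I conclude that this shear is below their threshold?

I have specified pentobarbital by name and dose, much as the chemist specifies activity. Acetylcholine is my kit control: flow seems to make the endothelium release its own acetylcholine, so supplying it would skip the vulnerable step. A product that silenced both groups would have me reporting insensitive arteries and missing any effect of diet.

Flour can't tell me which products do this, but it is known that Pentoject leaves almost no rat carotid cells responding to flow, even after washing, while about nine in ten still answer acetylcholine. Euthatal at the same dose spares the response. Excipients may be responsible.

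So I couldn't draw that conclusion. I will use rising CO₂ at our approved fill rate and confirm death by femoral exsanguination. If pentobarbital is required, I will record its brand and batch, and first compare its flow responses with those after CO₂ in a few rats.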